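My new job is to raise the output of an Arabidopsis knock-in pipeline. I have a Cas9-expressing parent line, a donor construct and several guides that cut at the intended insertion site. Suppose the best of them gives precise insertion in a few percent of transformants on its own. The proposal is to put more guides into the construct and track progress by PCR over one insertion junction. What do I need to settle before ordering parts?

I first need to allow for the upgrade making things worse. At ROS1, an Arabidopsis locus where one guide does well, three or four cassettes bring precise knock-ins down severalfold, whether the guides are copies or different. The proportion of junction-positive plants stays high, so our proposed readout would not warn me.

Why would more guides hurt? Extra copies of a strong guide bring no clear increase in indels, though that is only an indirect measure of cutting. Perhaps cutting is already saturated and the guide complexes compete or get in the way of repair. Or the longer, more repetitive construct may be delivered or used in repair less well. The cause isn't settled, and my choice doesn't depend on it, because either way I would pick the construct that gives more correct alleles.

What I do need to know is whether it happens here. ROS1 is just one locus, and results aren't uniform across labs. I'll make two versions of the construct, with one and three cassettes of our best guide, leaving the donor identical. I'll transform both at the same time into the same Cas9 line. Several hundred T1 plants apiece is my starting number, and I'll raise it if precise events come in below a few percent.

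Junction PCR will give me a shortlist. The essential step comes next, when I amplify each candidate with primers lying outside both homology arms. Only the correct full-length allele counts, since one sound junction leaves the rest of the insertion unverified. For each version I'll divide those confirmed plants by all the transformants screened, and that rate will decide between them.

I'll order the parts for that comparison. In the meantime, every target that already gives efficient precise knock-in with one cassette stays on one.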